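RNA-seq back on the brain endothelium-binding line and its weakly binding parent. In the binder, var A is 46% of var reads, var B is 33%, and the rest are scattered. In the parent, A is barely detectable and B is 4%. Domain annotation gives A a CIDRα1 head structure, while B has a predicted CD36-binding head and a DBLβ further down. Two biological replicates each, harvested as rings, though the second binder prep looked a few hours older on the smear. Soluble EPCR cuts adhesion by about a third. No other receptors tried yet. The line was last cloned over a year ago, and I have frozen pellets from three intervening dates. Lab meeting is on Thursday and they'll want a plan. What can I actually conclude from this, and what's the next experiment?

You can conclude that A and B are both enriched in the binder and that EPCR probably contributes to adhesion. A is the likely EPCR ligand, provided its CIDRα1 is a binding subtype (α1.1 or α1.4 to α1.8). You can't yet say that A explains the whole phenotype. Since each parasite generally expresses one var, my best bet is two subpopulations, with A using EPCR and B using ICAM-1 through its DBLβ. Brain endothelium usually has little CD36.

The partial inhibition could also mean that the soluble EPCR wasn't saturating, or that A uses a second receptor and B is a passenger. The older prep is unlikely to explain such large enrichments, but check that both genes are high in each replicate separately.

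The next experiment is a blocking panel on the current binder. Compare anti-EPCR, anti-ICAM-1, both together, anti-CD36 and isotype controls, using known blocking clones at 10 to 20 µg/ml, and titrate soluble EPCR up to about 50 µg/ml. Run triplicate wells on three days, including the parent. Check receptor levels on the endothelium by flow and keep TNF treatment consistent, because it raises ICAM-1 and lowers EPCR.

To connect genes to receptors, pan separately on EPCR and ICAM-1, regrow the bound parasites, and measure A and B by qPCR in tightly synchronised rings. If EPCR enriches A and ICAM-1 enriches B, you have two binding populations. If both enrich A, suspect dual binding and look for a DBLβ in A too.

Start limiting dilution cloning now, as it takes about three weeks and clones dominated by A or B give the cleanest test, as well as a fallback if panning is ambiguous. Assay and freeze them early, before they switch. If A and B stay together through panning and in fresh clones, the same cells may display both, though this seems rare and would need two-colour staining to confirm. Enrichment then can't tell you which one binds, so test recombinant domains from both against the receptors. The old pellets can show when each transcript rose, if they were rings preserved for RNA, but won't establish what binds.

For Thursday, I'd present two candidates and one implicated receptor, with blocking and cloning as the plan.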